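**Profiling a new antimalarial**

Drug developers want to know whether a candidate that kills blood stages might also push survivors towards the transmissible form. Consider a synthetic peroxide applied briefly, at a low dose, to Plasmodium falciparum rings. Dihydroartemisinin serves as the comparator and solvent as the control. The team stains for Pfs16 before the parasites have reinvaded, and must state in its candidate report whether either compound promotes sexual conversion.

Making one gametocyte protein does not establish that a parasite is becoming a gametocyte. In rings pulsed with dihydroartemisinin, the Pfs16-positive share can grow within the cycle with no detectable gain in sexual forms. The gap can be enough to make no effect look like induction. This finding rests on sparse evidence, and whether other peroxides behave similarly is unknown, so the candidate needs both staining and a developmental readout from the same cultures.

Select doses that leave most parasites alive in unblocked cultures. Treat on day 0, wash, and stop asexual multiplication with N-acetylglucosamine. Determine parasitaemia in every arm on day 1, ahead of schizont rupture. On day 4, score Giemsa smears for plainly elongated or D-shaped gametocytes, leaving out uncertain round cells.

Conversion (%) = 100 × day-4 gametocytaemia / day-1 parasitaemia

Quote gametocytaemia as well, since parasite loss can inflate this quotient, and examine later smears for slowed development. A compound should be called an inducer only if morphology or an independent reporter, such as gexp02, shows an increase over solvent. Extra Pfs16 staining alone leaves the question open.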